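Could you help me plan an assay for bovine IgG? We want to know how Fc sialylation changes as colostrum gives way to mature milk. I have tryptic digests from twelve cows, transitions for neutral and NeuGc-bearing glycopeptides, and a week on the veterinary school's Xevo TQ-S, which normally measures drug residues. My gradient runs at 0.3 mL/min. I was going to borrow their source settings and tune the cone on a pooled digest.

Give the first two days to the source's heat and gas. Residue methods often dry the spray aggressively, which can remove sialic acid and make your IgG look less sialylated. Cone tuning may reveal no change even while this is happening.

First, get a NeuGc-bearing glycopeptide in your pool separated from its native neutral partner. Record both transitions at the sialylated peak. Your loss index is the neutral area there divided by the two areas combined.

Second, cross low and high desolvation temperature, desolvation gas and capillary voltage, repeating the midpoint several times. Build the design around 400 °C, 400 L/h and 3 kV. Fit the index and parent response, and take the least loss at which your weakest samples remain measurable. Capillary voltage will probably contribute least. Your flow may demand extra gas, so check the index whenever you add some.

Third, test cone and offset. The evidence for their unimportance is narrow, and your short tryptic peptides could behave differently from Lys-C ones.

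Finally, obtain released-glycan HILIC fluorescence profiles from matching Fc material. Scale each MRM area by its reference-to-MRM fraction ratio, renormalize, and verify the sialylated values on other cows' samples.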